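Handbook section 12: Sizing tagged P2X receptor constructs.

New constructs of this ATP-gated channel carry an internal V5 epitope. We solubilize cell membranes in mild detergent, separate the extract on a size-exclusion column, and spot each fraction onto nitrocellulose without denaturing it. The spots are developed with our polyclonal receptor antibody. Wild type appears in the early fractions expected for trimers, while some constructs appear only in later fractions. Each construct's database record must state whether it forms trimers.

1. Spot duplicate membranes and probe with titrated polyclonal and anti-V5 antibodies. Even polyclonals can miss tagged trimers while recognizing smaller forms.
2. Include untagged, receptor-free and functional tagged controls to establish specificity.
3. Record ATP-evoked currents, because both antibodies can overlook a working receptor.
4. Enter "some trimer forms" if either probe gives a specific trimer peak, since one detection suffices.
5. Enter "assembly or stability impaired" only if both detect solely smaller forms and currents change accordingly. Otherwise enter "trimer not detected", because it may be masked, scarce or fragile.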